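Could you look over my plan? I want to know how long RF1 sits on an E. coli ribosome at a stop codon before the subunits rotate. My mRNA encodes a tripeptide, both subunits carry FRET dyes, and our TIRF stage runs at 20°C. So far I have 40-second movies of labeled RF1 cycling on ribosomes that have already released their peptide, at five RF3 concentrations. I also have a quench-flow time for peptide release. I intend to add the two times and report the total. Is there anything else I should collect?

Ribosomes that rebind RF1 have already passed a slow activation step, which ribosomes terminating for the first time must complete before they rotate. Your movies skip that step. Your sum will come to a few seconds at most with saturating RF3, whereas you should expect about 30 s. Hydrolysis and peptide departure take only about 0.5 s, and extra RF3 cannot remove the delay.

1. Deliver RF1 to ribosomes that still carry peptidyl-tRNA, and time from first binding to rotation. This is the change that matters most.

2. Hold the sample closely at 20°C. By 30°C, activation is nearly forty times faster.

3. Record for six minutes at 10 frames per second, aiming for dye lifetimes near 300 s. Dyes lasting only as long as the mean wait lose half the events and halve the apparent mean.

4. Leave out ribosome recycling factor in one experiment, and analyze first and later bindings separately.

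5. Titrate RF3, including zero, and fit the mean wait to τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]). Here ka is the activation rate, K is the RF3 dissociation constant, and k0 and k3 are the rotation rates without and with bound RF3. Drop 1/ka for later bindings.

6. Because the plateau is 1/ka + 1/k3, fix k3 by timing rotation from the productive binding of labeled RF3, ignoring its earlier visits. Expect about 3 per second.

7. Check that RF1 leaves after rotation at about 0.8 to 1 per second in both classes, and use your quench-flow data to exclude slow chemistry.

8. Measure bulk turnover with excess termination complexes and saturating RF3. Active RF1 divided by the initial release rate should roughly match your plateau.

These planning values rest on short peptides and one stop codon, and the physical cause of activation is unknown.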